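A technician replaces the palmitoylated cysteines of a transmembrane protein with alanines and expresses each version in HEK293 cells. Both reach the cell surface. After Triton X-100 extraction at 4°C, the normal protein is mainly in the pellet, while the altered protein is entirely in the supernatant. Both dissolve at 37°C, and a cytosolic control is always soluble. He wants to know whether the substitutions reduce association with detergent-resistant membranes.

**When would these two temperatures be inadequate?**

They fall short when both versions pellet in the cold and dissolve in the warm. Unequal strengths can then look alike, and an extraction near 20°C may separate them.

**Does that apply here?**

No. The altered protein already dissolves at 4°C, so the difference is in plain view.

**What should he do?**

He should keep his design, quantify pellet/(pellet + soluble) at 4°C in at least three independent experiments, and, if the pattern holds, report that the substitutions remove detectable detergent resistance.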